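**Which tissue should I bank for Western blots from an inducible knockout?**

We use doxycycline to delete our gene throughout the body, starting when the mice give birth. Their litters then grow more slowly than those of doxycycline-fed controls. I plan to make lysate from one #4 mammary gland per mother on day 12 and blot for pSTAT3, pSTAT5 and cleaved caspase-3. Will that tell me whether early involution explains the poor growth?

**Best answer**

A lysate reports only on the gland that went into the tube, whereas litter weight reflects the output of five pairs. Those pairs need not regress together. A mother can have advanced involution in thoracic #3 and normal markers in #4, so even a flawless #4 blot could give you a false negative. Give the two positions equal standing from the start.

While the mice are nursing, log teat use and any dead pups. On day 12, expose, inspect and photograph every pair in place. Then remove and weigh #3 and #4 from each mother, however shriveled they look. Take any other odd gland too, with its equivalent from a control. Each position gets its own tube, because pooling dilutes a local change, and neither can stand in for the other.

Snap-freeze the right glands and fix the left in both groups. Where the sides differ visibly, freeze and fix part of each. Cut the muscle off #3 and the lymph node out of #4 before freezing, or their proteins will end up in your lanes.

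Blot both positions for your three markers and β-casein. Use the fixed tissue to score alveolar abundance and nuclei per area. Involution means lost alveoli together with higher pSTAT3, more cell death and lower pSTAT5. A heavy casein band does not demonstrate milk delivery.

Compare knockouts with controls position by position, with mothers as replicates. Before calling an effect regional, calculate each mother's #3 minus #4 value and compare those differences between genotypes.

Should #3 be affected, check whether pups abandoned those teats first, and confirm normal development in virgin and late-pregnant females. Should both be normal, investigate ejection, milk composition and mothering.

Support for this pattern is thin, so don't assume #3 is always the vulnerable pair. Blotting both lets you check.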